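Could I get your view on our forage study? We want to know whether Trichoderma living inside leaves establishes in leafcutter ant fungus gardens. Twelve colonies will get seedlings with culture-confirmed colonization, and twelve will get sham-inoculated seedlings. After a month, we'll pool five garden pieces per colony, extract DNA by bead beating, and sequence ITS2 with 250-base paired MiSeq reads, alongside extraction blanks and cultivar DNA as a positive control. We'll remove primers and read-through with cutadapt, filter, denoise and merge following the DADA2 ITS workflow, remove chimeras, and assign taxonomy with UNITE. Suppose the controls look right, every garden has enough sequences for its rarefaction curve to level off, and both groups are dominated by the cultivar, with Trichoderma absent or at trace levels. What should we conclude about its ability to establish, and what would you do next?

That result would fit gardens excluding Trichoderma, but you could get the same table if it were present and your workflow lost it. Clean blanks address contamination, and cultivar DNA shows that you can recover the cultivar. Neither tests recovery of Trichoderma. Level rarefaction curves don't either, because they describe only the sequences that survived processing.

Some routes to a false negative look unlikely. Culturing confirms that the seedlings carried the fungus, and bead beating should open its hyphae. Common ITS2 primers give a Trichoderma amplicon short enough to merge with 250-base pairs, while removing read-through and avoiding fixed-length truncation protect shorter products.

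Selective loss during amplification or quality filtering is harder to dismiss. Trichoderma ITS2 is GC-rich and contains single-base runs, so it may amplify less efficiently than the cultivar's and yield poorer reads. DADA2's expected-error filter discards the pair if either read fails, which could remove most of one taxon while overall retention looks excellent. I don't know that this happens with your strain, but your controls would look the same if it did. Five pooled pieces could also miss a small patch, although widespread colonization should be hard to miss across twelve colonies.

For now, I would conclude only that little Trichoderma was recovered. Next, add known small amounts of your strain to sham garden material, say 0.1 and 1 percent by mass, and run these beside an unspiked portion through the whole workflow. Count reads matching your strain in the raw files and after each processing step, for both the spikes and the experimental gardens. If they vanish at one step, correct it and reanalyze, and if the spikes are missing even from the raw reads, treat the negative as uninformative. If the spikes come through and the gardens' raw reads still show only traces, you can conclude that it did not establish widely above that level within a month.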